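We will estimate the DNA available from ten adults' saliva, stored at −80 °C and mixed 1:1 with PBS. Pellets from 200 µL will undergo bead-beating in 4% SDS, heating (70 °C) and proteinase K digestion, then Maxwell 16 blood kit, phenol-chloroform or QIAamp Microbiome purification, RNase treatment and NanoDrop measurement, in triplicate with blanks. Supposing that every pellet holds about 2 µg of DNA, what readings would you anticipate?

NanoDrop counts everything absorbing at 260 nm that survives purification. Beads and columns lose DNA during binding and elution, whereas phenol-chloroform loses it during transfer and precipitation and can leave absorbing phenol. Could these differences matter after identical lysis? Yes, because recoveries can differ by tens of percent or more, and neither triplicates nor blanks correct for losses. The Microbiome kit's host-depletion step, if used on intact pellets, would also remove most salivary DNA, which is largely human.

Complete recovery would give 40 ng/µL in 50 µL, but expect method-dependent readings, generally lower unless phenol, RNase or digested RNA inflates them. Report yields by method, using fluorometry and a known DNA spike to estimate recovery.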